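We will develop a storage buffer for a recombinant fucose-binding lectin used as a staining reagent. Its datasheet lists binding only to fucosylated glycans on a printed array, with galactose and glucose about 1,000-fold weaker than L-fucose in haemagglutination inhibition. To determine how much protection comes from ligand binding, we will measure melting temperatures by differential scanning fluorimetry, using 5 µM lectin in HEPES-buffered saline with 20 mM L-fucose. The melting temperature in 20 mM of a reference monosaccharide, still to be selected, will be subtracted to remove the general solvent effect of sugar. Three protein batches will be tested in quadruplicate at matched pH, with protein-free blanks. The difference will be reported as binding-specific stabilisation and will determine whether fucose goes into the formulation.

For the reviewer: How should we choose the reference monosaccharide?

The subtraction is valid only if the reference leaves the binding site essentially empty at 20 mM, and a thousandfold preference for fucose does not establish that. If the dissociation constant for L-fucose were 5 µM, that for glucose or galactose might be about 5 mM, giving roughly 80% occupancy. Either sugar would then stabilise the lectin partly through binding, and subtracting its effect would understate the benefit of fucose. Nor is the fucose site the only place that matters, because binding anywhere on the folded protein can raise its melting temperature. A sugar sitting in a different pocket need not inhibit haemagglutination at all. If that pocket needs a free anomeric hydroxyl, the printed array would miss it too, since its sugars are attached through that position. The two negatives may thus share a blind spot, and the affinity for free glucose or galactose remains unknown. Subtracting a reference that binds could lead the authors to discard a useful stabiliser, and all three batches would agree on the error.

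I recommend running melting curves across a concentration series of several dissimilar monosaccharides, from below 1 mM to above 20 mM, each against lectin in buffer alone. A general solvent effect should be small, roughly linear and similar among sugars, whereas a larger or curving response suggests binding. The reference should come from those showing only the shared small trend. Until one does, the authors should report just the total stabilisation by fucose.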